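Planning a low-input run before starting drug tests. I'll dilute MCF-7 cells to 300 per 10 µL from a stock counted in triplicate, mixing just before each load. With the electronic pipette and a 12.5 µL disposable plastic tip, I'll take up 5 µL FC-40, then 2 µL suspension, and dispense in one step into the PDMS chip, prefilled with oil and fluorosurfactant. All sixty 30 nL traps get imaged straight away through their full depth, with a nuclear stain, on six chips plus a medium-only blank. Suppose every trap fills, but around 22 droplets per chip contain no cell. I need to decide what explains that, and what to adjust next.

I'll start with how many cells a droplet should get. At 300 cells per 10 µL, there are 30 per µL, so a 30 nL droplet averages 0.9 cells. With random loading, the empty fraction is e^−0.9, or about 41%. That gives about 24 empty droplets out of sixty, with a standard deviation of about four per chip and 1.6 for a six-chip mean. A count of 22 fits comfortably.

I do wonder about cells sticking to the plastic tip or being lost during loading, since each 2 µL holds only about sixty. But losses would create more empties: losing a quarter of the cells would give about 31, and losing half would give about 38. The observed 22 implies about 1.0 cell per droplet, slightly above nominal. A small loss could hide within counting error, but there is no shortfall to explain, and mixing just before a brief transfer leaves little time for settling or attachment.

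MCF-7 cells also tend to clump, which would put the same cells into fewer droplets. That too would push the empty count above 24, so it is unlikely to matter much here. I can confirm this from the existing images, expecting roughly 22 single-cell droplets, 10 doubles and four with three or more, totalling about 54 cells per chip.

So I read the empties as ordinary Poisson loading, and I would leave the tip and loading method alone. The setting to adjust is concentration. If the drug tests need most droplets occupied, about 770 cells per 10 µL should leave 10% empty, and 1,000 per 10 µL should leave 5%, or three per chip, averaging three cells per droplet. If they need single cells, I would keep the present concentration, which is already near the 37% maximum for single occupancy, and run more chips.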